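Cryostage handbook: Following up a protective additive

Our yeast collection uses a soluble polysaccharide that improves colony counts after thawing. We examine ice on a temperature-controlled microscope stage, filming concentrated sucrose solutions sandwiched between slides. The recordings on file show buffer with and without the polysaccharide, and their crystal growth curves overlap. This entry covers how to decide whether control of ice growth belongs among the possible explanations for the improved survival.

Film the additive together with yeast before ruling the mechanism out. Cells may change how a polymer behaves, so overlapping curves in cell-free solution can hide inhibition in the suspension we actually freeze.

1. Prepare buffer, buffer with additive, buffer with yeast, and buffer with both. The last two supply the missing comparison, and yeast alone shows whether cells simply obstruct the ice.
2. Wash the yeast and match cell counts between groups, because carried-over medium or unequal crowding could mimic an additive effect.
3. Use the protective additive concentration and our banking cell density, with a series of densities around it. Activity found only in a denser suspension may not explain survival in our vials.
4. Add sucrose to 60% by weight in every group, since sugar content itself affects crystal growth.
5. Freeze 6 μL rapidly between slides, hold at −8 °C, and image every two minutes for 50 minutes. The time course separates slower growth from a smaller starting size.
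6. Average the sizes of the ten largest crystals per field to obtain G. Run at least three independent preparations, because successive frames are not replicates.
7. At a time chosen beforehand, compare G(additive + yeast)/G(yeast) with G(additive)/G(buffer). A first ratio clearly below both one and the second indicates cell-dependent inhibition. Test the interaction in a two-way analysis of variance on log G, and check that the growth curves agree.
8. Match the conclusion to the evidence. If only the combination is active, record inhibition in the presence of yeast that may contribute to protection. If it is also inactive at banking density, the case against the mechanism is much stronger.

Evidence for this effect is narrow, and it may not occur with yeast. Until these runs are complete, record that the additive alone showed no detectable inhibition and that activity with cells remains untested.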